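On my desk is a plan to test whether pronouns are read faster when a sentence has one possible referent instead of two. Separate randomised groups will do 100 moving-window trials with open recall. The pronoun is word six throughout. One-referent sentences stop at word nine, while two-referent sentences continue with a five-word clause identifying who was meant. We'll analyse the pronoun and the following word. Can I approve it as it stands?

End-of-sentence wrap-up is the obvious objection, but neither measured word is ever final.

The conditions do differ in how much comes after the measurement, though. Later material is only sure to be irrelevant if people can't anticipate it. Otherwise they may pace themselves for the full distance. Our dashes give that distance away, which is one untested account of why length matters.

The two-referent group has farther to go. If they hurry, an ambiguity cost could vanish, or turn into an apparent advantage.

I'll send it back. With simple sentences, lengthening can make unchanged words roughly 25% faster despite constant recall testing, so even early regions are exposed. For ambiguous sentences that's a suspicion, which randomising length within each condition would test. For our question, it's enough to add a natural five-word clause to the one-referent items, making everything fourteen words, with similar character counts and the same probe mix.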